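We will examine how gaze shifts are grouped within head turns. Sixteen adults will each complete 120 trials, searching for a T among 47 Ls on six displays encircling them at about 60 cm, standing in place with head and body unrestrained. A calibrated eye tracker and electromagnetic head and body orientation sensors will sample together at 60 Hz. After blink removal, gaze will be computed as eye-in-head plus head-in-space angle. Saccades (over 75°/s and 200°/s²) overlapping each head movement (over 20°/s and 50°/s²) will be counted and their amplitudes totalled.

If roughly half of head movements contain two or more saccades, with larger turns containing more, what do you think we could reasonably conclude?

I first want to know whether the extra saccades could be artefacts. Adding eye and head angles accounts for rotation, but with displays only 60 cm away, body translation changes gaze direction even during steady fixation. Sideways head movement at roughly 10 to 30 cm/s would produce about 10 to 30°/s of drift. Reaching 75°/s would take about 80 cm/s, which seems unusual for people standing in place and inspecting letters. Drift might alter a few borderline detections and bias amplitudes slightly, but I don't expect it to create multiple saccades in half the head movements.

Sampling at 60 Hz is coarse, since the threshold corresponds to 1.25° per sample. I would expect small saccades to be missed and occasionally two close ones to merge. Both mainly lower the count, while the larger search saccades, separated by fixations lasting many samples, should be resolved well.

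I also notice that larger turns generally last longer, so they have more time to overlap saccades occurring at a few per second. That could explain much of the increase with turn size. It leaves the pattern real, but means that counts alone cannot show that a sequence was planned as a unit.

I think we could reasonably conclude that, in this wide-field search task, one head movement commonly spans several gaze shifts, with gaze relatively stable between them while the head keeps turning, and that larger turns contain more of these shifts. A model pairing each head movement with a single saccade would therefore describe this behaviour poorly. I would report “roughly half” as specific to this task and these detection criteria. To claim further that the groups are planned together, I would want evidence such as early head kinematics predicting the later saccades beyond what turn duration explains.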